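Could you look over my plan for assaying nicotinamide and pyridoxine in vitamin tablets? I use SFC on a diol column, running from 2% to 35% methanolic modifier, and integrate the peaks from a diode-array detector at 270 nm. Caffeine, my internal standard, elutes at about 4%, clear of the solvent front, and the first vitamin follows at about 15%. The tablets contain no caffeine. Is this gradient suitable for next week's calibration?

Yes, keep the 2% start. An early standard becomes a concern with electrospray MS, where a mobile phase that is mostly CO2 can make the spray pulse and scatter its area. There you would start a few points below the first analyte's modifier level. Your areas come from UV absorbance, so no spray is involved, and the low start usefully keeps caffeine away from the front. Run your usual replicate injections for system suitability, plot each vitamin-to-caffeine area ratio against concentration, and read the tablet extracts from those lines.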